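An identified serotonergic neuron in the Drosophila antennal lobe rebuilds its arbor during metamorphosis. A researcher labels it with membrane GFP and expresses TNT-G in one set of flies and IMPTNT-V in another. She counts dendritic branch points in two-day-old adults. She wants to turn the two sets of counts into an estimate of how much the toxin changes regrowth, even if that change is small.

Both sets of flies express a toxin protein, so neither is guaranteed to show normal branching. IMPTNT-V can have a slight effect of its own, perhaps through residual activity.

Let R be the mean count with driver and reporter alone. Suppose that TNT-G adds a branches and IMPTNT-V adds b. The group means are then

T = R + a and I = R + b.

Subtracting gives T − I = a − b. If b is a fifth of a, a fifth of the effect vanishes. If b equals a, all of it does. Two means cannot determine three unknowns.

She must therefore measure R, raising reporter-only flies of the same background alongside both toxin lines. Then a = T − R and b = I − R. She should report these and T − I with confidence intervals, neglecting b only if its interval excludes any consequential shift.

She cannot borrow a value for b, because the evidence covers few preparations of one cell type. When a is very large, a small b will not prevent its detection.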